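Matching microscope images against templates is supposed to tell us which conformation a molecule has adopted. But an atomic force microscope records one line at a time, and the molecule fidgets in between. Static templates have no way to express fidgeting, so the fit reports it as tilt or as a different conformation.

Now consider measuring peptide binding by NMR. Analysts commonly assign one signal decay rate to both free and bound protein. When the bound rate is actually much higher, the fit compensates with less bound protein. Binding looks too weak, yet the curves and the chemical shift differences look excellent.

In each case, we lock one part of the model, and the error escapes through a part left open.

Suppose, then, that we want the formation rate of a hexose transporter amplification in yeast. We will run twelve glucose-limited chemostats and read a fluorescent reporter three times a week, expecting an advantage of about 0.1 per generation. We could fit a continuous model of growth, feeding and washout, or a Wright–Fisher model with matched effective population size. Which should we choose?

Ask what each option locks, because the free parameters will pay for it. Wright–Fisher locks the life cycle: generations never overlap, growth ignores glucose, and there is no start-up. That is our static template, or our single decay rate. The formation rate gives way, as the bound fraction did, while selection survives, like the shift differences. We would come away believing in an overly changeable genome.

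Choose the continuous model. It is a particular fact about chemostats under such strong selection that Wright–Fisher inflates the rate about three- to fivefold, with credible regions that miss the truth. Begin your simulations at inoculation, and start counting generations when the experiment does. If you ever need the simpler model, first fit it to chemostat simulations with known rates, then divide its experimental estimate by the overshoot you measure.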